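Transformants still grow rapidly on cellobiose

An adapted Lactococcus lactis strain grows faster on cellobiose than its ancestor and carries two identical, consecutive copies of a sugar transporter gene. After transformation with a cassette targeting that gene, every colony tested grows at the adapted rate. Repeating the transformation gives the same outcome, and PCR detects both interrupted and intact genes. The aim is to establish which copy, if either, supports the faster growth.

The cassette may be turning up in just one copy while the other drives growth. Sequence identity does not ensure equal recovery, so repeated unchanged results do not demonstrate redundancy.

To diagnose this, determine each insertion's position. Amplify from beyond the insertion site to a primer outside the duplication for the first copy, or to one straddling the junction for the second. Verify that both repeats remain. Examine about twelve independent clones, remembering that zero hits in twelve still allows a share of up to 22% at 95% confidence.

When both mutants are present, compare their growth directly. When one is absent, further screening may never find it. A homology arm unique to its position is worth trying, but is unproven, so remap the resulting clones.

Assess the untouched copy by looking for readthrough at the junction and transcript well above twice the ancestral level. Compare promoterless, native-promoter and junction-plus-promoter reporters, checking for similar growth. These tests can implicate a copy, but only disruption shows that it is needed. An unrecovered knockout is not necessarily lethal.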